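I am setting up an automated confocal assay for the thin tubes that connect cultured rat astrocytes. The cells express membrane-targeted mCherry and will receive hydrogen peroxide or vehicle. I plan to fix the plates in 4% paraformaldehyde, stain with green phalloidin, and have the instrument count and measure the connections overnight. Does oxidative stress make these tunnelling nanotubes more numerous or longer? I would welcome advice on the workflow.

First establish that your preparation keeps the tubes and shows their full length. Fixation shortens or removes protrusions in some cells, and phalloidin misses the outer parts of tubules induced by the membrane protein M6a in COS cells, L cells and hippocampal neurons. Your astrocytes may behave differently, but either problem could distort the effect of peroxide.

Image mCherry in about 5–10 living cells per treatment, exposing for the thin connections. Take several frames to see how much they normally change, and trace some twice to estimate your own error. Then fix, stain and return to the same cells. The live images are essential, because a tube destroyed by fixative vanishes from both fixed channels and leaves them in perfect agreement.

Trace mCherry and phalloidin independently, and abandon phalloidin as the readout if it skips tagged tubes or stretches of them. If mCherry counts or lengths fall in either treatment by more than tracing error and normal change, run both treatments live with fast, gentle imaging. If they hold, run the fixed plates overnight and measure mCherry.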